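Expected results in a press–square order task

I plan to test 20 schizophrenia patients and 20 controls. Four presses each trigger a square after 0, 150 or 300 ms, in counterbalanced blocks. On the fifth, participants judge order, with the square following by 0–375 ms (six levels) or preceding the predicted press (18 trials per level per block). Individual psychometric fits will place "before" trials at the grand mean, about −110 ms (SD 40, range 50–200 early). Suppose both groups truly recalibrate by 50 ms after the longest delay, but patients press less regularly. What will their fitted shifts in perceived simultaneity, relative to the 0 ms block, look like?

My first thought is that irregular pressing makes the "before" trials less well timed in patients, so assigning them all to −110 ms misplaces more of their data. How much could that move a fit? Those squares still arrive 50–200 ms early, so they remain on the correct side of the press and mostly in the lower tail of the curve. For a rough example, I take a curve centred on zero with a standard deviation of 70 ms. The proportion of "after" responses is about 6% at exactly −110 ms, and about 9% with 40 ms of scatter. Even 12% in patients would differ from that by only about half a response in 18 trials.

I also wonder about a patient whose early squares average, say, −130 ms. That misplaces one of seven points by 20 ms, but the other six are timed from the actual press and are unaffected by rhythm. With a midpoint somewhere around 0–100 ms, the levels near 0, 75 and 150 ms do most of the work of locating it. I would expect an error of a few milliseconds, partly cancelled by subtracting the baseline block. Cancellation is imperfect because adaptation moves the curve away from the early point, but a sizeable false group difference would require baseline midpoints well into negative times, or very shallow curves. Nothing given suggests either.

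I therefore expect both groups to show fitted shifts of about 50 ms in the 300 ms block, towards later squares seeming simultaneous with the press, with probably a smaller shift at 150 ms. Patients may have slightly shallower fits and noisier individual estimates, but their irregular pressing should not create an appreciable group difference in recalibration. Refitting with the logged asynchronies would be an easy confirmation.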